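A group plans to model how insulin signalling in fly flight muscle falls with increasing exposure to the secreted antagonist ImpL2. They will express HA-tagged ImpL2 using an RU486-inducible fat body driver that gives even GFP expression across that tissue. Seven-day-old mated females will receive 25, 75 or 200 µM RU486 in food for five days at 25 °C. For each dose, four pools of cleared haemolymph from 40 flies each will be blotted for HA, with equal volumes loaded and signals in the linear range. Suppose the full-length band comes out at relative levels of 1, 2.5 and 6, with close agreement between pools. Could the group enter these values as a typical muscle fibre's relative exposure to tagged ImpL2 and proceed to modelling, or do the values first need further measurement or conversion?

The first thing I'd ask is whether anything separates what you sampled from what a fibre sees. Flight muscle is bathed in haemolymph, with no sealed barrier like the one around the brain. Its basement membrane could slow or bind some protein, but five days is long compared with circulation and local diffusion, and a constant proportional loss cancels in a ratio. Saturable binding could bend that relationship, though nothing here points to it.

Would it matter if only some fat body cells made the protein? Even GFP shows where the driver is active, without guaranteeing even production of ImpL2. But secreted protein mixes in the circulation, and you sampled it after that mixing. A fibre sees the same concentration whether a few cells supplied a lot or every cell supplied a little.

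Then I'd consider the blot. Clearing removes cells that might carry unsecreted protein, scoring the full-length band excludes tagged fragments, and equal volumes in the linear range make signal proportional to concentration. Pooling hides variation among flies, but four agreeing pools of 40 give a suitable average for a model of typical exposure.

Some ImpL2 will be bound to insulin-like peptides, but that is how it antagonises signalling, so the binding belongs in the response you are modelling. Endogenous ImpL2 would matter if you were claiming fold changes in the total, whereas you have defined exposure as tagged protein only.

I'd enter 1, 2.5 and 6 as a typical fibre's relative exposure to tagged ImpL2 at day five and proceed to modelling. I'm confident they need no further measurement or conversion for that purpose.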